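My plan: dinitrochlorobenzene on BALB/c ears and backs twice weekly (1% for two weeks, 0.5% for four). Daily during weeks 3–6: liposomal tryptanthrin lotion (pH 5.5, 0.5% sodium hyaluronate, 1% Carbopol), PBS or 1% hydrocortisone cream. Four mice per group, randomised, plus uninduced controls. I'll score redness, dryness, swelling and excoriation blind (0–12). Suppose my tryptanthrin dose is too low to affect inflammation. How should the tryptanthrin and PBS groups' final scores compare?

The comparator is PBS, so the two groups differ by the whole lotion as well as by tryptanthrin. Hyaluronate holds water, Carbopol forms a gel that stays on the skin, liposomal lipids can act as emollients, and pH 5.5 favours barrier recovery. PBS runs off or evaporates and offers none of this.

For that to matter, the base would have to affect the things being scored, and here it can. Repeated dinitrochlorobenzene leaves skin dry, cracked and itchy. Dryness alone accounts for three of the twelve points, and better hydration can also reduce scratching and therefore excoriation. Redness and swelling should respond less. The lotion goes on daily for four weeks, and its moisturising effect pushes in the same direction as the hoped-for drug effect. Blinding and randomisation cannot remove it, because the skin really would look better.

Even with an ineffective dose, then, the tryptanthrin group will probably finish with somewhat lower scores than the PBS group. A rough guess is one or two points, mostly from dryness and excoriation, with scores remaining well above those of uninduced mice. Four mice per group may be too few to distinguish that gap from noise, but if it does appear, it could easily be mistaken for modest drug activity. The hydrocortisone group will not settle the matter, since its cream is a different base.

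The plan needs an induced group given the identical lotion with empty liposomes, at the same pH, volume and schedule, ideally with more mice per group. The four score components should also be reported separately. With an inactive dose, tryptanthrin lotion should match blank lotion, and both will probably do a little better than PBS. Only improvement beyond the blank lotion can be credited to tryptanthrin.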